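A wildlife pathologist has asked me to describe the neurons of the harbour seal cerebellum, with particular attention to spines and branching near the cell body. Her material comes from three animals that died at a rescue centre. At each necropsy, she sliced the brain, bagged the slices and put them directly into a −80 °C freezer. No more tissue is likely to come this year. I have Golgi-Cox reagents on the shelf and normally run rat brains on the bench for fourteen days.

The slices went into the freezer with no fixative. On thawing, their own enzymes will start to destroy them, and bench temperature will speed that up. My rat routine could leave me with a few bare neurons that I might mistake for normal seal anatomy.

I will do the whole impregnation in ice water and allow 30 days, since spines and branches fill slowly in the cold. The solution is 1% each of mercuric chloride, potassium dichromate and potassium chromate, chilled beforehand. Pieces go in as soon as they are soft enough to cut to 3 mm. The jar stays sealed and dark, with ice replenished throughout and cold solution exchanged on days 1, 8, 15, 22 and 28. Three days in 30% sucrose will prepare them for cryosectioning.

Distal dendrites may stay unfilled, which I can accept for this question. Support for the approach is limited and comes from human tissue, so I will stain a neighbouring piece warm and compare somata per field, spines per 100 µm and Sholl intersections at matched depths.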